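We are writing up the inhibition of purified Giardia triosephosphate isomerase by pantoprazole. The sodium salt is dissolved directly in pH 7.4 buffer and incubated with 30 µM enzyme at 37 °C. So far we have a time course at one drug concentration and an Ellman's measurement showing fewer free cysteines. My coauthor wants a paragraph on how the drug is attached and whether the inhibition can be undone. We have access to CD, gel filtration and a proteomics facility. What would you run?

The detail that matters most is that your drug has had no acid activation. Borrowing the proton pump's disulfide mechanism could lead you to claim reversibility that isn't there. Under neutral conditions, this drug family can modify cysteine in a way that withstands DTT, probably through a thioether at C2 of the benzimidazole.

First, hold the drug preparation constant. If possible, include an acid-activated portion, also tested at pH 7.4, for which a disulfide remains the expectation.

Second, collect time courses at several excess concentrations. Fit each to A(t) = A₀exp(−kt), and take the second-order constant from the slope of k versus concentration.

Third, run the decisive experiment. Give separate aliquots 5 mM DTT when about three quarters, half and one fifth of the activity remains, and track them alongside a reaction without reductant. Judge each against its own activity at the moment of addition. A flat trace means the free pantoprazole was quenched, and reversal requires an upward one. The early aliquot tests recovery before much secondary damage can build up.

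Fourth, measure thiols on either side of a 15-minute treatment with 5 mM DTT. Modified enzyme can precipitate and DTT reacts with Ellman's reagent, so centrifuge, desalt and measure protein again. In SDS at 1 cm, thiols per monomer equal ΔA412/(13,600 × molar monomer concentration). If activity and thiols both return, write that a disulfide is likely. If thiols alone return, suspect a damaged protein. If both remain low, suspect a resistant adduct. Cysteine mutants will tell you which site controls activity.

Finally, look for unfolding by CD and dimer dissociation by gel filtration, then submit DTT-treated protein for MS/MS. Request searches for both two-ring and benzimidazole-only adducts, with masses calculated for pantoprazole.

Word the linkage cautiously, because the structural evidence is limited and covers few compounds. Repeating the reduction in denaturant will address the alternative of an inaccessible disulfide.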